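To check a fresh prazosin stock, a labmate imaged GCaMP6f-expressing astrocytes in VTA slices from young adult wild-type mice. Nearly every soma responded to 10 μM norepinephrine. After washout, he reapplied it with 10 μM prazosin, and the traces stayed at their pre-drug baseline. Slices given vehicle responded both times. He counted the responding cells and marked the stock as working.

Data like these arise when norepinephrine releases stored calcium through α1 receptors and prazosin blocks those receptors. Counting becomes misleading when a response shrinks but still crosses threshold, as can happen in VTA astrocytes lacking IP3R2. Size and shape must then be compared. His mice are wild type, however, and the blocked traces are flat. Labs differ on whether VTA somata respond at all, so anyone repeating this should check their own preparation, as his first application did. With vehicle slices excluding rundown, his count is sufficient and the stock can be used.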